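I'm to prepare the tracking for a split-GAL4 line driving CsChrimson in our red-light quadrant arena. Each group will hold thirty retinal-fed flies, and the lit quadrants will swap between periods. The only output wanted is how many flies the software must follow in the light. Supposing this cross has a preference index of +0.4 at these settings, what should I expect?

A favourite corner is the obvious worry, but swapping quadrants cancels that in the average.

I also notice that this score has no control beside it. Whenever a whole procedure is compared with nothing, its incidental effects can be credited to the active ingredient, as when a drug gets credit for doubled plant chromosomes that also arise in drug-free shaken cultures. Empty split-GAL4 flies with the effector can like red light, so some or all of this +0.4 might have nothing to do with the targeted neurons.

That error needs a claim about causes, though, and I'm asked only for a head count. A fly takes the same tracking whatever brought it into the light, and subtracting a baseline would miscount those present. I'll use the raw index. The lit fraction is (1 + 0.4)/2, so I expect about 21 flies there on average.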